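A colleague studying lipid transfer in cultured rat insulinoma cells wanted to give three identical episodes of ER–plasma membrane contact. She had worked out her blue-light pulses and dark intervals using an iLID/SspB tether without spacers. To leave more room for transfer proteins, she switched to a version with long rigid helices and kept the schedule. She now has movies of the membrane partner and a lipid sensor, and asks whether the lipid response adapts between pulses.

A quick comparison of pulses could mistake leftover contacts for adaptation. Lengthening a rigid spacer changes timing along with gap width: contacts assemble faster, spread into larger islands, disperse more slowly and level off higher. The second pulse may therefore have reached cells that were still tethered. The intuition that a longer linker dilutes the partners and releases sooner points the wrong way.

She should segment the plasma membrane partner with a top-hat filter and Otsu threshold, excluding pre-existing intracellular puncta, and compare contact area fraction before each pulse with the original baseline, A₀. Next, she should record a single pulse followed by a long recovery, using non-activating wavelengths. Fitting A(t) = P + (A_peak − P)exp(−k_off·t) with P free gives the half-time, ln2/k_off, and residual fraction, (P − A₀)/(A_peak − A₀). These need measuring in her own cells.

Pulses count as equivalent only if contacts return to baseline between them. Otherwise, she should try a shorter spacer, checking that her transfer proteins can still enter the narrower gap.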